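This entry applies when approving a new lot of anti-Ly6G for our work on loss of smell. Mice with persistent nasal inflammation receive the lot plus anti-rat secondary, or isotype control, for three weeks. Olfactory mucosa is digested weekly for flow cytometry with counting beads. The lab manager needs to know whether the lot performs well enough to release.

Approving lots on total neutrophils hides which cells remain: Siglec-F+ neutrophils may stay depleted while Siglec-F− neutrophils linger.

1. Identify extravascular neutrophils using intracellular Ly6G, because treatment blocks surface staining.
2. Count Siglec-F+ and Siglec-F− neutrophils separately at every harvest, because their responses can diverge.
3. Calculate 100 × (1 − treated mean / concurrent control mean) for each, with confidence intervals to show uncertainty.
4. Record approval by subset and week, since experiments cannot exclude roles for surviving cells.
5. Check the pattern in this tissue, because findings vary between laboratories.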